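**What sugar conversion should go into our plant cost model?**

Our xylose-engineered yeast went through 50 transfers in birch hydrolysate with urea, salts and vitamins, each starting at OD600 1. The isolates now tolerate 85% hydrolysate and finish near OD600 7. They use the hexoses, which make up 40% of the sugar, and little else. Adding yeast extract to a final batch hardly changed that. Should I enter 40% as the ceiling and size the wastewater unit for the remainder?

Use 40% for these isolates, but don't size the plant on it yet. That ceiling may come from how you evolved them.

The cells take hexoses first, then acetate, then xylose. If your passages stalled early, they probably selected for survival and short lag without rewarding xylose use. Adding extract afterwards cannot supply that missing selection. Lines grown to high density with extract throughout evolution can yield isolates that consume xylose even on urea and salts, so extract need not become an operating cost.

Restart from the parent in 10-20% hydrolysate, buffered and topped up with 20 g/L xylose. Give most lines 10 g/L yeast extract and leave a couple on your recipe. Inoculate at OD600 0.1 or below, because heavy inocula ride out inhibitors without adapting. Confirm that xylose is gone at transfer, and strengthen the hydrolysate as improvement levels off.

Then screen every line's isolates in 85% hydrolysate with the cheap supplements, ranking residual xylose and biomass before lag. Some may grow badly there. Support for this approach is limited, so budget on the conversion you measure in that screen.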